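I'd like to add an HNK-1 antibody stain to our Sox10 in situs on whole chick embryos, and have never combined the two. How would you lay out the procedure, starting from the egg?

Do the in situ first and HNK-1 afterwards. Its carbohydrate epitope survives hybridization well, and this order protects the RNA.

1. Incubate eggs at 38°C, about 36 to 45 hours for migrating cranial crest (HH10 to 12) or 55 to 72 hours for trunk. Premigratory crest has little HNK-1.
2. Dissect in RNase-free PBS and fix in 4% paraformaldehyde overnight at 4°C. Puncture the brain vesicles of older embryos to prevent trapping.
3. Wash in PBS with 0.1% Tween, dehydrate into methanol, and store at least overnight at -20°C.
4. Rehydrate and treat with 10 µg/mL proteinase K at room temperature, about 5 minutes for young embryos and 15 for older ones. Postfix for 20 minutes in 4% paraformaldehyde with 0.1% glutaraldehyde.
5. Prehybridize, hybridize with your DIG Sox10 probe overnight at 65 to 70°C, and wash as usual.
6. Block, incubate in anti-DIG-AP at 1:2000 overnight, wash for a day, and develop in NBT/BCIP. Stop a little early, because heavy precipitate hides the second stain.
7. Wash, refix for 30 minutes and photograph. Quench in 0.3% hydrogen peroxide for 30 minutes, wash, and block for two hours in 10% goat serum.
8. Incubate in HNK-1 for one or two nights at 4°C, starting around 1:20 for supernatant, then give five one-hour washes.
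9. Add HRP anti-mouse IgM at 1:500 overnight, without azide. HNK-1 is an IgM, so an IgG-specific secondary will miss it.
10. Wash equally thoroughly, develop in DAB while watching, rinse and clear in glycerol.

On the first run, include a few embryos with each stain alone and a few without primary. If HNK-1 works alone but weakens after the in situ, reduce the proteinase K.

Brown and purple are hard to separate within the same cells. If overlap is the question, use HCR for Sox10 followed by HNK-1 with a fluorescent secondary, omitting glutaraldehyde to keep autofluorescence down.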